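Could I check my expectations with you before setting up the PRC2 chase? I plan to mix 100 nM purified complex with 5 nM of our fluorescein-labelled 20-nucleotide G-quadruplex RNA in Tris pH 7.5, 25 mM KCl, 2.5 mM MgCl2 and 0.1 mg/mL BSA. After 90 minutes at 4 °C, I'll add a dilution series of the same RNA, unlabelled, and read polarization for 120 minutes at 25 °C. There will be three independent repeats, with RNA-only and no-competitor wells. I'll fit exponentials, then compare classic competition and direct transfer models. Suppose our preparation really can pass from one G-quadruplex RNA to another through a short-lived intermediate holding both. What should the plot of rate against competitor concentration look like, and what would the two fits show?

Let's start with what polarization measures: how far fluorescein rotates during its excited lifetime. It falls when labelled RNA leaves PRC2 and stays off. Without direct transfer, competitor only prevents rebinding, so the observed rate levels off at the intrinsic off-rate.

Could PRC2 gripping the dye imitate transfer? An extra contact could change that off-rate, but we would still get a plateau. To keep accelerating release, competitor has to act on the occupied complex. The dye would have to supply the foothold for that intermediate, which is unlikely to dominate over RNA contacts at this low salt. It may shift our constants, but is unlikely to create the shape.

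What else could move the signal? Concentrated quadruplexes might associate with free probe and raise its polarization, although that should mainly shift the endpoint, which we can fit and check in protein-free competitor wells. Warming from 4 °C also changes polarization and release rates during the first minutes. That is shared across the series and visible in our no-competitor wells, so it mainly blurs the fastest decays.

We should therefore see the rate rise as competitor suppresses rebinding, then continue upward roughly linearly where classic competition would flatten. In that upper range, k_obs ≈ k_off + k_transfer[competitor]. We need to go well above the 100 nM protein, since the lowest doses largely fill spare PRC2 and give small, poorly fitted decays. Ideally we reach k_off/k_transfer, where the rate doubles, plausibly at micromolar concentrations or above. The classic fit will force a plateau and systematically undershoot the highest points. The direct transfer fit should follow them and be favoured despite its extra parameter, with a positive limiting slope giving the transfer constant and the extrapolated intercept giving the off-rate.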